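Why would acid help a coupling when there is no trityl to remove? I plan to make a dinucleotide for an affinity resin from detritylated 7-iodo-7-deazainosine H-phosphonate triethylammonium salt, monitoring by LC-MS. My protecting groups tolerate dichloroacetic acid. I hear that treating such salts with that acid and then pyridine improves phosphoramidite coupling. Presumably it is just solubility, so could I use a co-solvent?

The effect is known for the 7-iodo-7-deazaadenosine salt, though not established for yours. Untreated, that salt couples poorly with guanosine phosphoramidite, even with ethylthiotetrazole or extra pyridinium trifluoroacetate. Treated, it dissolves better and couples without added activator. Solubility is the likeliest reason, but neutralizing carried-over base and removing water could also explain it, so don't rely on a co-solvent.

The step is cheap, so include it. Stir in dichloromethane with water (10 equivalents) and dichloroacetic acid (about 9) for 10 minutes. Add pyridine (about 18), evaporate, co-evaporate three times with anhydrous acetonitrile, and couple the residue unwashed.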